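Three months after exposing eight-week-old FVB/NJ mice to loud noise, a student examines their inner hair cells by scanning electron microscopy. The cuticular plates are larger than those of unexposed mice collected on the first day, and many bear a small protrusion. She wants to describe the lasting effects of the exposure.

The first-day baseline confounds noise with age. Healthy FVB/NJ plates can grow and form a small knob by about four months, while hearing stays good. Compare the exposed ears with unexposed five-month-old ears of that strain at the same cochlear location. Surface views may still confuse normal growth with swelling, so cut radial sections for transmission electron microscopy. Uniformly dense plates favor aging, whereas interrupted or displaced plates indicate pathology. This age effect rests on one colony, and the unexposed ears will show whether yours shares it.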